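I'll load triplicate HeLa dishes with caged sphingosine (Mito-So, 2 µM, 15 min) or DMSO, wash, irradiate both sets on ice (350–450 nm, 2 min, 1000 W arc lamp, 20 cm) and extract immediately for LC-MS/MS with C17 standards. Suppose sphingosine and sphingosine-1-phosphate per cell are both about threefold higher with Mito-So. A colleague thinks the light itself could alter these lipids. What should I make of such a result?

Consider what your cells go through. For fifteen minutes they accumulate the cationic probe in their mitochondria, then they are washed, chilled, illuminated for two minutes and extracted. The lamp could cause some warming or oxidative stress, but neither lipid absorbs appreciably at 350–450 nm, and cold cells have little time to mount an enzymatic response. More decisively, your DMSO cells get the same exposure, so light alone cannot explain the difference. The coumarin could add some photosensitisation, but that would have to triple both lipids within minutes in the cold, which is far less likely than direct release from the probe.

Next I would ask whether a chilled cell can make sphingosine-1-phosphate that quickly. Its kinases are slowed but not stopped, and they suddenly meet extra substrate. The resting phosphate pool is normally much smaller than the sphingosine pool, so converting a small fraction of the released lipid during illumination and harvesting could triple it. Some processing of the probe during loading is possible, although the carbamate cage should be largely stable over fifteen minutes in dim light.

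I would read the result as Mito-So delivering sphingosine, with some converted to sphingosine-1-phosphate, most likely promptly after uncaging. Your irradiated DMSO dishes already answer your colleague. An unirradiated Mito-So dish would confirm the timing if you want to claim that all of the rise followed illumination. These whole-cell measurements do not give a physiological conversion rate or show where phosphorylation occurred.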